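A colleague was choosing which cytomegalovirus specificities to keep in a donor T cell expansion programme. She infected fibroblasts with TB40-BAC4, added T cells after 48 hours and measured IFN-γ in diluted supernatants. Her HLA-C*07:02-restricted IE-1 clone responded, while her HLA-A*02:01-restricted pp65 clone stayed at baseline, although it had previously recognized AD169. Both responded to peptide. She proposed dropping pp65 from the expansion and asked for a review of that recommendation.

Functional HLA-A*02:01-restricted pp65 cells can give background readings when they first meet TB40-BAC4-infected fibroblasts at 48 hours. Neither IFN-γ pretreatment nor the absence of US2, US3 and US6 guarantees recognition. The remaining US11 probably suppresses presentation unless pp65 is as plentiful as it is with AD169, while HLA-C*07:02 largely resists it. Her result therefore does not justify dropping pp65.

She should reassay the pp65 test supernatants undiluted and compute (infected − uninfected) / (peptide-loaded − uninfected), correcting for any control dilution. A value still near zero, given her peptide and IE-1 responses, points to poor display of this epitope under these conditions. It does not prove that US11 caused it.

Before choosing specificities, she should take one virus stock and independently vary when T cells are added, the dose and the effectors, keeping AD169-infected cells of the same line as a control. Laboratories disagree on how readily pp65 is recognized, so this local check matters. In continuous co-culture, engineered pp65-specific cells can respond to clinical-like virus and even suppress it.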